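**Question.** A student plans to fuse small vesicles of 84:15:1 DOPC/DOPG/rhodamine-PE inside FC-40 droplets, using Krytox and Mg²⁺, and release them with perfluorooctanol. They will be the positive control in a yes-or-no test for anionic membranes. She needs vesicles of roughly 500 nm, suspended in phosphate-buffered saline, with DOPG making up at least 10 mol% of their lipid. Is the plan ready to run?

**Model answer.** A mixture passes through a phase that is thrown away, and the recipe is trusted to describe what comes out. Components that are lost unequally emerge in new proportions, which misleads us whenever the conclusion depends on the original ones.

Unequal loss is expected here. DOPC and the dye are retained only about a third as well as DOPG, probably because they pass into the oil, so the DOPG fraction can more than double. An experiment requiring exactly 15% would need an adjusted starting mix and an analysis of the product.

This student, however, needs only to exceed 10%. She starts above that floor, and enrichment carries her further above it. The plan is ready. She should keep the recipe, check the size as usual, and describe 84:15:1 as the starting ratio.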